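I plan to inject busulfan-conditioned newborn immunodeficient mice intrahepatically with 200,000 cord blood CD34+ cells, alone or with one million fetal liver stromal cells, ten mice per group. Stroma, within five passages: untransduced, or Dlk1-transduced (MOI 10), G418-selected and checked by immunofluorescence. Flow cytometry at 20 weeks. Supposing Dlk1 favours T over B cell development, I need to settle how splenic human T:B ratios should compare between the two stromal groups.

My first question is whether the engineered cells will still be comparable stroma. Transduction and G418 selection work most easily in cell lines that divide indefinitely and keep their character, whereas primary stroma can senesce or drift. Fetal stroma proliferates well, though, and within five passages a pooled population transduced at MOI 10 should pass through selection without a severe bottleneck. Dlk1 can restrain differentiation, particularly into fat, but that is far from converting the cells into another type. To overturn my prediction, they would have to lose much of their support for haematopoiesis or acquire an opposing lineage bias, and neither seems likely.

I also rely on there being a real difference in Dlk1. Fetal liver is rich in it, but mainly in hepatoblasts, which are largely lost during stromal culture. Forced expression should exceed the remaining background, as staining both preparations side by side will show.

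The stroma may not survive for 20 weeks, but it need not. It is delivered alongside the progenitors and can influence early lineage choice and thymic seeding, whose T cell progeny persist and expand. Losing it would more likely soften the effect than reverse it.

On my supposition, I expect a higher splenic human T:B ratio with Dlk1-transduced stroma than with untransduced stroma. I would measure CD3 relative to CD19 within human CD45-positive cells, with absolute counts to show whether T cells rose, B cells fell or both. Empty-vector stroma would tighten the attribution to Dlk1, but the expected direction stands.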